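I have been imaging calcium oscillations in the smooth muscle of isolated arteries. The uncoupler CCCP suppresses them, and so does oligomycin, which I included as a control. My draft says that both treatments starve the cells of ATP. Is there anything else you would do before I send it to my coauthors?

Yes, I would test that sentence. Oligomycin can raise reactive oxygen species (ROS), which dampen oscillations, so it may resemble CCCP for an unrelated reason. Repeat both treatments and vehicle with and without 10 µM MitoTEMPO, a mitochondrial antioxidant, and measure total ROS alongside superoxide. Compare inhibition, calculated as 1 − after/before, using animals as replicates. If only oligomycin's effect shrinks, it is at least partly oxidative, while CCCP probably works through depolarization. Blame ATP for any remainder only after confirming that ROS stayed down and measuring ATP. Reports are inconsistent, so let your own tissue decide.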